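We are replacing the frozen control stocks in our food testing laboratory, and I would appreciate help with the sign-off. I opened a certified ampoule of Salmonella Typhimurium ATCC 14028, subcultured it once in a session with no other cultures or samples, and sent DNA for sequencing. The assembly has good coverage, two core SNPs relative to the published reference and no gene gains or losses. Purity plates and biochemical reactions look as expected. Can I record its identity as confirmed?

Record the identity as confirmed and release the stock under your normal acceptance procedure. Laboratory stocks of this strain commonly differ by a few SNPs, so two is unremarkable.

A close match needs more thought when the isolate comes from a patient, food or the environment. Descendants of ATCC 14028 circulate in those settings and can have the same core genome as laboratory cultures. Sequence similarity then cannot tell you whether the organism came from the sample or the bench, and you would need handling history, accessory genes and epidemiology.

Your culture came directly from a certified ampoule and was handled alone. Its origin is already documented, and you are only asking whether it agrees with the label. The genome, purity plates and biochemical reactions all say that it does.

File the certificate, lot number, passage history and test results together. Keep the assembly and note the two variants as the baseline for this lot. Then freeze and label the aliquots as usual. There is no reason to trace database matches or commission independent reculture.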